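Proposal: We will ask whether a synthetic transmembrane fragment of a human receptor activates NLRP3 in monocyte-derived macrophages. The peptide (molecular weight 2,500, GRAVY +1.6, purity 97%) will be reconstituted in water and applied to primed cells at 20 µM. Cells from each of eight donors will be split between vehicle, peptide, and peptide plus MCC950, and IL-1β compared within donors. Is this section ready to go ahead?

Review: Donor variation would normally head my list, but your paired design deals with it.

I am more concerned that a strongly hydrophobic material is expected to disperse into single molecules in water. Such materials often persist as grains, leaving less in solution and presenting cells with objects to ingest.

Your GRAVY score makes that plausible, and ingested grains can switch on NLRP3. You might describe a new inflammatory activity of this receptor fragment when other insoluble matter would do the same, while underrating whatever the dissolved fragment does.

Synthetic candidalysin is the precedent. In water it can be largely microparticles, with weaker activity and NLRP3-dependent IL-1β release that is probably an artefact. It is better dissolved first in neat DMSO and tested at about 1 µM and below. Other laboratories' results are inconsistent, and your peptide may differ, so please add a pilot.

Dissolve 1 mg of net peptide in 400 µL of neat DMSO for 1 mM. Titrate 0.1–10 µM at a matched, tolerated 1% DMSO, measuring IL-1β and LDH to establish your own range. View the dilutions at 200× beside the water preparation. Spin 100 µL of each stock at 100 × g for five minutes, remove the upper 80 µL, and restore the remainder to 100 µL with the same solvent. Assay equal volumes against unspun stock. Activity that moves into the lower fraction is particle-associated, and should be reported that way.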